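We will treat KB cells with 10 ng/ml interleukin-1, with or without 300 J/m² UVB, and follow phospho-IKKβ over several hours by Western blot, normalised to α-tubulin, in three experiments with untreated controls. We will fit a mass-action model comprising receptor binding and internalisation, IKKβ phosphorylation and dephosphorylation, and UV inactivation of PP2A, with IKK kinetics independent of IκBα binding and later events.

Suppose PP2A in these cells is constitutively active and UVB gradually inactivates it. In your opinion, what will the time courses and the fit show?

The phospho-IKKβ level reflects a balance between receptor-driven phosphorylation and PP2A-driven removal. Interleukin-1 at 10 ng/ml should occupy receptors quickly, producing a burst of phosphorylation. Internalisation then withdraws the input, allowing a constitutively active phosphatase to clear the signal without any induced feedback. Gradual loss of PP2A should therefore affect the late decline much more than the initial rise.

One concern is that IKKβ bound to IκBα might be shielded from PP2A, which the model ignores. To change the picture, a large fraction of the kinase would have to remain both bound and protected for many minutes. Catalytic complexes typically turn over in seconds, most IκBα is degraded early, and substrate binding need not cover the activation loop. Any modest protection would mostly be absorbed into the effective dephosphorylation constant, so the simplification is reasonable.

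A second concern is that several rates, together with an arbitrary blot scale, can compensate for one another. This limits the interpretation of individual constants, but does not erase the contrast between treatments.

The likeliest result is a rapid peak, at roughly 5 to 15 minutes, in both stimulated groups. With interleukin-1 alone, the signal should fall towards baseline over roughly one to two hours. With UVB added, it should decline more slowly and level off above baseline, remaining elevated for hours as PP2A activity disappears. Untreated cells should stay near baseline. The model should fit both curves well with shared parameters and one UV inactivation term, without needing IκBα binding or downstream feedback.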